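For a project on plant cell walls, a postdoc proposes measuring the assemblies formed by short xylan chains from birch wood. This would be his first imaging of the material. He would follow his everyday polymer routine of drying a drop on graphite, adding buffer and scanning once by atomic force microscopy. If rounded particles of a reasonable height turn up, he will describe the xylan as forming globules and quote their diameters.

That would not establish globules. Dried, rehydrated short p-nitrophenyl-labelled cellulose gives round, poorly tracked features on graphite, yet measurable, similarly tall sheets on mica. Whether xylan shares this behaviour needs checking, because his shapes and diameters would then be misleading.

He should image one batch on freshly cleaved mica and on graphite, with an identically processed water-only graphite blank, rescanning several fields with one probe. Round features shared with the blank cannot count as xylan. Matching, stable shapes allow either support. If only mica gives stable outlines, he should use it and report mica-bound, dried and rehydrated dimensions.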